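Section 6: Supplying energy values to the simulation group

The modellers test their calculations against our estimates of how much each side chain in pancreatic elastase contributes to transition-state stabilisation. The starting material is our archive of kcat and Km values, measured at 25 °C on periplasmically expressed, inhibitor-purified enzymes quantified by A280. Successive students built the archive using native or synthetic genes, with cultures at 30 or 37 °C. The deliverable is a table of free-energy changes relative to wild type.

The archive mixes gene versions and culture temperatures, which can change a hard-to-fold protease's apparent kcat severalfold even after inhibitor purification. Although kcat/Km tends to move less, a threefold shift would masquerade as 2.7 kJ/mol.

1. Trace each mutant and its reference to their genes and culture records. Only matched pairs isolate the side chain's effect.
2. Remake unmatched mutants in the wild-type coding background, using one expression temperature, host, induction and purification. No fixed adjustment can replace this, because the bias varies in direction.
3. Prepare each enzyme independently several times and titrate its active sites where feasible. Absorbance also counts damaged enzyme, and fitting errors miss batch variation.
4. Calculate ΔΔG‡ = −RT ln[(kcat/Km)mutant/(kcat/Km)wild type], with R = 8.314 J/(mol·K) and T = 298 K. Take the uncertainty from the separate preparations so that the modellers know which differences are meaningful.
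5. Repeat crucial pairs together at a second expression temperature. The effect is documented only thinly, in another protease, so confirm that your ratios persist.
6. Label remaining unmatched entries as confounded and withhold them from the benchmark, since they could discredit a correct simulation.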